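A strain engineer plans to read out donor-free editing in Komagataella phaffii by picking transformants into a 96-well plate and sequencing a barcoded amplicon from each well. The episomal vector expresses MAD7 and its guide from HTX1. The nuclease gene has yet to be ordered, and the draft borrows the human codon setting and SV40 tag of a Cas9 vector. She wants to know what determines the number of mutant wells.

Order MAD7 with a C-terminal K. phaffii Set7 nuclear localization signal replacing SV40, and copy exactly a human-optimized sequence validated with that signal. The reasoning runs as follows.

A mutant well requires that nuclease is made, enters the nucleus, cuts, and leaves a misrepaired break in a surviving cell. Codons influence production and the signal influences entry, so both feed into the edited fraction p.

Their effects cannot be ranked separately. Human-codon MAD7 with SV40 usually gives p near zero. Set7 raises it to roughly a fifth or far higher, depending on the particular optimization. Yet Set7 with host codons can fail entirely. Toxicity from excess nuclear enzyme might explain that, but is unproven.

Each independent colony is unedited with probability 1 − p, so n wells contain a mutant with probability 1 − (1 − p)^n. Reaching 95% takes 74 wells at p = 0.04 and four at p = 0.6. Deeper sequencing cannot change p.

Because support for these pairings is narrow, first measure p on 40–70 colonies at GUT1, comparing several coding sequences if no validated one is available.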